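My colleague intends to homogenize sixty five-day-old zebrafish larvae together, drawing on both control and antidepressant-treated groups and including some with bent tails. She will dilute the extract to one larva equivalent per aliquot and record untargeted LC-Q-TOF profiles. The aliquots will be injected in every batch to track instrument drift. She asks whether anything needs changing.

Mixing larvae is a problem when they serve as biological replicates and you need to distinguish the badly malformed ones, whose metabolism differs. For that work, singles can rival pools in feature count, something to check locally because labs report mixed results.

These aliquots are for tracking drift. They should be identical and represent the whole experiment, which is exactly what mixing achieves, bent tails included. She should prepare the pool as proposed and divide each feature's sample intensities by its reference median in that batch.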